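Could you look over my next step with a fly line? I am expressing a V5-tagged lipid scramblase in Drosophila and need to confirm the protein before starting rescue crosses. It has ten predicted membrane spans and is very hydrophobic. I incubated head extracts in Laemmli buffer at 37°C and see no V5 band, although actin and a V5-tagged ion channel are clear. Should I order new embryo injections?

Before ordering, blot a sample that has never been warmed. Some very hydrophobic proteins can become undetectable even at 37°C. Your channel may simply tolerate a temperature that the scramblase does not, and actin cannot reveal that difference.

Collect fresh heads, because the suspected cause is aggregation, which cooling your old extract may not undo. Homogenize them and digest with DNase I before adding SDS, so the extract is easy to pipette. Mix with one volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Now divide the extract, giving one portion about 45 minutes at room temperature and the other the same time at 37°C. Prepare untagged flies identically, load equal amounts side by side, and expose long enough to catch a faint band. Keep whichever treatment shows the specific band best.

Support for this fix is limited, but one gel will test it for your protein. Call expression unconfirmed meanwhile. If nothing appears, try immunostaining, vary extraction or transfer, and check the transgene and its transcript.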